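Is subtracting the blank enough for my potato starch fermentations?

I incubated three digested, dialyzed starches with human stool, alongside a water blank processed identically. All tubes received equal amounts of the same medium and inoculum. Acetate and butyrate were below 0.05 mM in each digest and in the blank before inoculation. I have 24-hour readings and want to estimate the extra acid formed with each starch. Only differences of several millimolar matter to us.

Yes, subtract the blank's mean endpoint from each starch's mean endpoint, acid by acid, and give the uncertainty across replicates.

That calculation misleads when acids survive dialysis and give a food culture a head start over the blank. Your assays rule this out. Each digest contributed less than 0.05 mM, far below the differences you care about, and the medium and stool contributed equally everywhere. Your tubes therefore began at effectively the same concentrations, so you can report the excess as additional net production.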